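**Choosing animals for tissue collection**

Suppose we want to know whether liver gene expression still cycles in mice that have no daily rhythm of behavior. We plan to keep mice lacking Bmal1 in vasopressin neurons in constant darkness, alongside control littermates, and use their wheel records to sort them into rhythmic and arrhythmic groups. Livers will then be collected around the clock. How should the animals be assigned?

A mutant's classification can depend on when and how its activity is recorded. In one line of these knockouts, most animals lose detectable wheel rhythms after some 10 to 20 days in darkness, yet most appear weakly rhythmic under home-cage sensors. Early sorting can miss the loss, while sorting by wheels alone could put rhythmic animals in the "arrhythmic" liver group.

The reason for the discrepancy is unsettled. The assay may be responsible, or rhythms may fade on every readout, with different cohorts and scoring windows creating an apparent gap. The procedure is the same in either case.

Give both genotypes identical prior lighting and equipment, and record about four weeks of darkness. Run a periodogram on each animal's final seven days and inspect its actogram, since one week can hide a faint rhythm. Confirm that controls score as rhythmic and mutants run enough to assess.

Because findings vary among laboratories, first pilot your colony with and without wheels, fitting motion sensors throughout. If wheel-free mutants stay rhythmic, label the tissue group "no detectable wheel rhythm in week four" and limit the liver conclusions accordingly.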